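# A double mutant that looks lethal from one balanced stock can be viable from another

The same double mutant can give no viable progeny when taken from one balanced stock, yet breed for several generations when taken from another, even though the mothers being scored no longer carry a balancer. In C. elegans, mus-81; him-6 and slx-1; him-6 homozygotes give no viable progeny when they come from stocks with him-6 balanced over nT1. When they come from stocks with mus-81 or slx-1 balanced over hT2, about 15–20% of their eggs hatch, well below either single mutant but enough to propagate them.

The usual approach is to build one balanced stock, pick homozygotes and attribute their phenotype to the genotype. Here, that would lead you to declare complete synthetic lethality and give up on a strain you could grow. The warning sign is zero survival when every mother comes from the same balanced stock. Counting more eggs from that stock cannot expose the problem.

One possible explanation is that nT1 itself causes the extra lethality. Another is that the stocks differ in genetic background, since they also differ in which DNA repair mutation stays homozygous.

For these two double mutants, a workable method is to outcross each mutation at least four times, keep him-6 homozygous, and balance the other mutation over GFP-marked hT2. This gives mus-81/hT2; him-6 or slx-1/hT2; him-6. Pick non-green offspring of green mothers, and score hatching among the eggs of these first-generation homozygotes, because viability fluctuates in later generations. Confirm that survival is real by propagating the homozygotes for several generations and repeating with a second him-6 allele. This route gives living double mutants, but do not assume that animals derived without any balancer would hatch at the same rate.

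The discrepancy is known for these two combinations. Other genotypes and balancers, including hT2, cannot be assumed to be free of it, though a zero can also be real.

When any balanced double mutant gives a zero, outcross it and recover double homozygotes from balancer-free heterozygotes by genotyping. Count hatching in about ten whole broods alongside homozygotes from the original stock, and see whether any hatchlings grow and breed. If you need a balancer to rebuild the strain, try a different one first, such as hT2 where it covers one of your loci.

Until you have a second route, report the zero for that stock only and name the balancer. Call the genotype completely lethal only when both routes give zero, and if the rebuilt line breeds, use it.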